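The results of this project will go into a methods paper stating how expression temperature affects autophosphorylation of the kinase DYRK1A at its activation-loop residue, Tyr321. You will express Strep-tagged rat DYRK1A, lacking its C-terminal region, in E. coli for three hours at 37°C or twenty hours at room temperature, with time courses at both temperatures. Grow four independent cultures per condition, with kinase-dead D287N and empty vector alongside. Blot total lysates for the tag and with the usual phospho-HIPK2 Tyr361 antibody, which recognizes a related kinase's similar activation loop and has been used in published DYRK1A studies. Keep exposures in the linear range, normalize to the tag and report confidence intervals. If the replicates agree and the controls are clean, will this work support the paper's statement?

Your statement names one residue, so the blot has to distinguish phosphate on Tyr321 from phosphate elsewhere on DYRK1A.

Much of the design is sound. Phosphorylation by a bacterial enzyme, or antibody binding to unphosphorylated protein, would show up with D287N, while empty vector reveals host bands. Different yields are handled by tag normalization within the linear range. Three hours against twenty would confuse time with temperature, but your time courses let you separate them.

The antibody is less secure. It was raised against a HIPK2 phosphopeptide, so its usefulness here depends on tolerating a different sequence around the phosphotyrosine. That tolerance could extend to other sites. DYRK1A can autophosphorylate additional tyrosines, including Tyr111 in the N-terminal region that your construct retains. In E. coli, with abundant kinase and none of its usual phosphatases, such sites can accumulate enough for even weak recognition to matter. They all sit on the same polypeptide, so they contribute to the same band.

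Would your controls notice? D287N removes every autophosphorylation at once, so it would be blank whether the antibody sees one site or several. Replicates would reproduce any cross-reaction faithfully. Nor would the error necessarily cancel between conditions. Tyr321 is modified during or soon after folding and may be nearly saturated at both temperatures, while secondary sites could keep filling in whichever condition preserves more active kinase. You could then see a convincing temperature effect with no change at Tyr321. I am sure the controls cannot exclude this, although the size of any cross-reaction is uncertain.

As it stands, the work would support a statement about antibody-detected autophosphorylation, but not about Tyr321 specifically. Add Y321F at both temperatures, where any remaining signal exposes recognition of other sites. Because that mutation also lowers kinase activity, a blank lane would not settle the matter, so confirm the main comparison by targeted mass spectrometry of the Tyr321 peptide before naming the residue.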